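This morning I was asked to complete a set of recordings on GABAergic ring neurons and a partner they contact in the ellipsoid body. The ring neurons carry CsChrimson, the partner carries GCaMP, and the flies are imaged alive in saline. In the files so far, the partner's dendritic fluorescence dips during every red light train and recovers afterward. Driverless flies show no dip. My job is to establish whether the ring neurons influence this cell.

I should keep recording in ordinary saline and quantify the dip. I would consider picrotoxin and CGP54626 if a presumed excitatory partner gave no response, because background inhibition can bury such an input completely. Here the upstream cells release GABA, and their effect is already visible as a decrease. Blocking GABA receptors would interfere with the very transmission I am trying to measure.

So I'll leave the stimulation unchanged and bring each group to roughly 10-20 flies, matched for sex and mating state. My baseline, F0, will be the average between 10 s and 0.2 s before the light. I'll compute (F − F0)/F0 and take the area from light onset to 1 s past its end, referenced to the second just before onset. I must preserve the negative sign. Each fly contributes one mean, and a Mann-Whitney test compares those means with the driverless group.

If the difference holds, I'll write that activating the ring neurons lowers calcium in this partner. Whether they do so directly is a separate question.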